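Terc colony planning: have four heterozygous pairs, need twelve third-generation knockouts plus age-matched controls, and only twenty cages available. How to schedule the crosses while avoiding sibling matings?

Keep four separate families, A to D, and allow about ten months to reach adult G3s.

1. At month 0, mate the four pairs. A quarter of pups will be G1 knockouts, so plan two litters each.
2. At month 3, cross knockouts A with B and C with D, using two cages per cross.
3. At month 6, cross AB with CD G2s in four simultaneous pairs, since fertility may decline. Set up two pairs of the colony's wild types alongside for controls.
4. Around month 8, wean both cohorts.

Budget six cages for breeding, ten for holding and four spare, retaining two heterozygous pairs as backup. If you need twelve of one sex, use six G2 pairs and aim for thirty pups.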